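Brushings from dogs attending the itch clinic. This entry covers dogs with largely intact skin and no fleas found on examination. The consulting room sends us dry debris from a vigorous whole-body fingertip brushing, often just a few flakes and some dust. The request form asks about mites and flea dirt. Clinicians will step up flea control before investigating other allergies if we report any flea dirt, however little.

1. Remove hair and bloody crusts, which stain misleadingly, and halve the debris dry, because each test needs its own material.
2. Scatter half on white blotting paper with three drops of water. After ten minutes' drying, tap it clear and look for reddish halos. These reveal traces that microscopy often misses.
3. Scan the remainder in liquid paraffin at ×40 for mites and dark red, comma-shaped or round particles, since paper also misses some positives.
4. Report flea dirt if either half is positive, because a single speck can reach only one test.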